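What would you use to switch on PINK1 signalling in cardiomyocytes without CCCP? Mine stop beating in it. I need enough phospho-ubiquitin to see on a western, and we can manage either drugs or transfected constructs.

I'd activate endogenous PINK1, trying these in order:

1. Express ΔOTC, a misfolding matrix protein that stabilizes PINK1 with membrane potential largely intact. Allow two to three days and expect a weaker signal than with CCCP.
2. Try the mitochondrial HSP90 inhibitor G-TPP at around 5 to 10 µM for 4 to 8 h. It avoids transfection, but can impair respiration, so check beating during the titration.
3. Combine the PINK1 activator MTK458 with a low dose of mitochondrial stressor. It does little alone, and the combination may still affect beating.

Keep construct expression modest or inducible, since sustained signalling drives mitophagy, and use adenovirus or modified mRNA if transfection is poor.

I wouldn't rely on PINK1 anchored to the outer membrane (OPA3 residues 1 to 30 replacing its first 110). It can recruit Parkin, yet may accumulate without detectable phospho-ubiquitin, even after depolarization, probably because it bypasses the TOM import complex where PINK1 normally activates. Results vary between labs, so if you try it, first blot for phospho-ubiquitin after 24 to 48 h alongside a kinase-dead control.

Oligomycin plus antimycin will probably stop contraction too, but 1 µM each for 3 h makes a useful positive control well. To catch a faint smear, lyse with phosphatase inhibitors and 10 mM N-ethylmaleimide, and load a crude mitochondrial fraction.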